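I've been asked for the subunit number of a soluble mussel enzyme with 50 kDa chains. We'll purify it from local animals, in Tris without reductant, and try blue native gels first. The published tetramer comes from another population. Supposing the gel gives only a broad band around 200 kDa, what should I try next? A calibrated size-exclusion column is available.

A sharp column peak would be tempting, but I'd again be deducing what something is from how it moves. Compactness can compensate for mass, letting different objects arrive together. People selecting self-cleaving DNA get caught this way: intact strands fold in leftover salt, run alongside the shorter product, and are scored as cut.

Both my gel and my column respond to shape, so they could agree and both be wrong. A hexamer can elute as the expected tetramer, and rapidly exchanging forms can merge into one tidy peak. I'd then lose the very mixture that might explain the broad band.

I'll go to mass photometry near 100 nM, where 200 and 300 kDa particles should separate, then native mass spectrometry at 0.2–40 µM in volatile buffer. Since one cysteine can change assembly between bacterial strains, it's worth checking these mussels too. I'll get the local sequence, run SDS-PAGE with and without reductant, and repeat the mass measurements with DTT if chains prove linked.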